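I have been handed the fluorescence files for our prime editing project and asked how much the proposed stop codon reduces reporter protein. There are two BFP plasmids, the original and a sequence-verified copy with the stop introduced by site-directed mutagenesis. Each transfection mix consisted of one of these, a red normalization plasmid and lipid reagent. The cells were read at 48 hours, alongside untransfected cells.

Do I need a nickase control? I would if these cells contained a targeted editor, since its nickase can lower protein without editing and make the stop look responsible for too much. But these mixes contained neither Cas9 nor a guide, and every mutant plasmid already carried the stop. That background cannot arise here, so the plain comparison answers the question. I will subtract autofluorescence, divide blue by red, and report one minus the ratio of mutant to original, along with the variation among replicates.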